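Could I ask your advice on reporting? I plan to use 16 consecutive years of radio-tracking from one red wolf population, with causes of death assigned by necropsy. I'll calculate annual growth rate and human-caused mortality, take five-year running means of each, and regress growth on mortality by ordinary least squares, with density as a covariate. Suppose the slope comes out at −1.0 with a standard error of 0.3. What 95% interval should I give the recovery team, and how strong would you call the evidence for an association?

Let's start by counting what goes into the regression. Sixteen annual values give us twelve five-year means. Fitting an intercept, mortality and density leaves nine nominal degrees of freedom, so the software would give −1.0 ± 2.26 × 0.3, or about −1.7 to −0.3, with p near 0.01.

That calculation assumes independent errors. Now let's draw the first two windows: years one to five, and years two to six. They share four of their five values. Even if the original years were wholly independent, neighbouring means would have a correlation of 0.8, followed by 0.6, 0.4 and 0.2 at longer lags. Any biological carryover between years would probably add to this.

How much would it take to matter? The interval reaches zero if the standard error is only about 1.5 times larger. With both series smoothed, the variance inflation is roughly 1 + 2 × (0.64 + 0.36 + 0.16 + 0.04), or 3.4. That raises the standard error to roughly 0.55, giving about −2.2 to +0.2 even with the original multiplier. This is still optimistic, because we have only about three non-overlapping windows and are fitting three coefficients. Two smoothed series this short can easily track each other by chance.

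So we shouldn't give the team −1.7 to −0.3, and we can't recover a dependable 95% interval from this output alone. As it stands, the evidence is weak and compatible with no association, although a negative effect is biologically plausible. Let's refit growth on mortality and density using the unsmoothed annual values, check the residuals, and allow for autocorrelation if it remains. With 16 annual values and independent residuals, we would report the new slope ± 2.16 times its new standard error. That analysis may well support an association, and we can keep the running means for the figure.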